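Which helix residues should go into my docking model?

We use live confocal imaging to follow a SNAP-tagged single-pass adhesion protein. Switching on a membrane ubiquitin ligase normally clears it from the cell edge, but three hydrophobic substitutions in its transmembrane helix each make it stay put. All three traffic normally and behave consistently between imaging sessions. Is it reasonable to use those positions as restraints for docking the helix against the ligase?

Docking now could produce an interface that does not exist. Your substitutions may disrupt clearance even though the original residues play no part in recognition.

First image a version with a uniform valine helix of matching length, retaining the end anchors, neighboring regions and cytoplasmic lysines. It must reach the surface normally to be informative. If the ligase clears it as well as wild type, the replaced side chains are unnecessary, so drop those restraints. If it stays, test your candidates by restoring them. Even rescue would not demonstrate direct contact.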